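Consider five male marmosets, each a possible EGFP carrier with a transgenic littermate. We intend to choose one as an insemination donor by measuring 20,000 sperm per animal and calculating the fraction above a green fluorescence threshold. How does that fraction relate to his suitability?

The fraction counts transgenic sperm only if crossing the threshold depends on each sperm's genotype. Yet sperm can brighten together, so it tracks peak position instead. A non-carrier can reach about a third despite careful gating, while a transmitting founder stays below a tenth.

We therefore need DNA, starting with sperm PCR. Confirmation requires the male's own cells, and blood and untreated skin include his littermate's. Hence we also run PCR on skin fibroblasts after freezing, thawing and at least 5 days of reculture. Choose a donor positive in both.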